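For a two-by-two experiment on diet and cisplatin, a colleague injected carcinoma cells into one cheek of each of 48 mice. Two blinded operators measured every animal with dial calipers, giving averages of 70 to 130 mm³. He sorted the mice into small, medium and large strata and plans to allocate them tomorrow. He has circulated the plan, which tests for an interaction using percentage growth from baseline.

Scan the mice before allocating them, and rebuild the strata from the images. At these sizes, caliper jaws enclose much normal cheek muscle, and an animal in the medium stratum may have almost no tumor. A second operator encloses that muscle too, so averaging leaves the bias intact. The four groups could look balanced while carrying different burdens, and percentage growth would be understated.

Use CT with automated mirror comparison, which aligns the head by teeth and bone, subtracts the uninjected side, and sums the remaining tissue. Review the overlays and repeat some scans after repositioning. Admit mice whose volumes clearly exceed both the detection floor and the rescan error, even if that means waiting. Then randomize in blocks of four similar volumes, and calculate growth from scans alone.

The evidence covers few tumor models, so he should check both instruments blind on tumor-free cheeks. If scanning is impossible, a reasonable but untested alternative is to randomize everyone tomorrow, discard the strata and percentages, and test the interaction on later absolute volumes.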